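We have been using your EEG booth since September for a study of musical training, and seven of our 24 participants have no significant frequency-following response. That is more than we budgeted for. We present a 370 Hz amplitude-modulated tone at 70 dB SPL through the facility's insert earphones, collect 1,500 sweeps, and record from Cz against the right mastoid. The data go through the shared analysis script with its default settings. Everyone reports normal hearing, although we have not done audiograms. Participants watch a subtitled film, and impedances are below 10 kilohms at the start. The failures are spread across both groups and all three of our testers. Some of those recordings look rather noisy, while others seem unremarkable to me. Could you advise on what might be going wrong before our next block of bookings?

My best bet is too little averaging for a small response, made worse by muscle noise in some participants. I would increase to 4,000 accepted sweeps, which cuts residual noise by about 40%. Recline people with their head supported and the film at a comfortable eye line, since craning to read subtitles tenses the neck. Aim for impedances below 5 kilohms, within 2 of each other, and recheck halfway. The mastoid also picks up the muscle behind the ear, so try recording an earlobe reference alongside it.

Before the next booking, compare all 24 spectra, noting the amplitude at the response frequency and in the neighbouring bins. Failures with high neighbouring bins are noise problems, and some may be rescued by rejecting sweeps beyond about 35 microvolts after filtering. Those with an ordinary noise floor have small responses, which raises two other possibilities.

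First, the script's defaults may not suit your stimulus. With alternating polarities, add them to measure the envelope response at the modulation rate, and subtract them for the response at the carrier. Check the test frequency, that the filter passes it, and that the window covers the sustained response from about 10 ms after onset. If the script tests only a 370 Hz carrier, add the sidebands (370 Hz plus and minus the modulation rate), skipping any on a mains harmonic. An occasional healthy listener has a detectable response only there, so this might recover one or two of your seven. Count a response at any of these frequencies, dividing 0.05 by the number tested, and rescore all 24. If 370 Hz is your modulation rate, responses will be considerably smaller than near 100 Hz, so pilot a lower rate if your design allows.

Second, less sound may be reaching the cochlea. Insert the foam tips fully, since leaks lose low frequencies, and screen hearing at 20 dB HL from 250 to 8,000 Hz, since self-report misses mild losses.

Then retest two noisy and two quiet failures, comparing the first 1,500 sweeps with the full run. A few healthy listeners may still fall short. Keep them in the group amplitude analysis, with exclusions based on noise and identical processing and sweep counts for everyone, because dropping weak responders could bias your training effect.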